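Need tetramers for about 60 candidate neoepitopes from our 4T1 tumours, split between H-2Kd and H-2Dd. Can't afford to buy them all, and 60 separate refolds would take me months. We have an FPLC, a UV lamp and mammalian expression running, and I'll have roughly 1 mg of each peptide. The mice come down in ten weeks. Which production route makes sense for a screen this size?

I'd use UV-mediated peptide exchange. You make one batch of biotinylated monomer per allele around a photocleavable peptide, then swap in all 60 candidates in a plate, using only micrograms of each.

Order published conditional ligands for Kd and Dd today, since synthesis may take three or four weeks, and prepare inclusion bodies meanwhile. Refold one litre per allele with human β2-microglobulin, biotinylate with BirA and purify by gel filtration, all shielded from light. A milligram of each is plenty. Confirm biotinylation by streptavidin gel shift and freeze aliquots by week six, leaving time for a pilot and one repeat.

Check that your lamp emits around 365 nm, because 254 nm damages the protein. Irradiate 50 to 100 µg/mL monomer with 50 µM peptide for an hour on ice, leave overnight at 4°C and spin out aggregates. Measure rescue with a streptavidin capture ELISA detecting β2-microglobulin, against known binder and no-peptide controls for each allele. Drop the failures, then add fluorescent streptavidin stepwise to one mole per four of monomer, and block with free biotin. Assemble tetramers in the week you need them.

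Cell numbers will probably limit you more than reagent. Give each peptide a two-colour code, so that six fluorochromes cover 15 specificities and the screen fits into four tubes. Stain with 50 nM dasatinib and rehearse on spare tissue. An AH1 tetramer is a useful positive control for 4T1, though it is Ld-restricted and must be obtained separately.

Empty MHC stabilised by the chaperone TAPBPR is another route for Dd, but means making an extra protein, and you'd need to confirm that empty Kd binds it. Even strong binders can be slow to displace TAPBPR from Dd, which weakens staining, so load with a tenfold molar excess of peptide overnight at 4°C. Wash on a 100 kDa filter and check by SDS-PAGE that the TAPBPR has gone before pooling.

If your refolds haven't worked by week five, buy exchangeable monomer for those alleles or request it from the NIH Tetramer Core, having checked availability and lead times now. Mammalian single-chain trimers are better for poorly refolding complexes or a few confirmed hits, but 60 constructs would be tight in ten weeks. If you have spare mice, an IFN-γ ELISpot on peptide pools could shorten the list first. Either way, freeze leftover cells so you can confirm hits with conventionally refolded tetramers.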